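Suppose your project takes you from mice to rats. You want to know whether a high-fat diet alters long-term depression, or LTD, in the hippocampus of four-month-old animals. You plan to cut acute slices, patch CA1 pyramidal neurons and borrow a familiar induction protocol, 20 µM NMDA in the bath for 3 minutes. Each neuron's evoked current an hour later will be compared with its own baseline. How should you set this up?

Notice that the design needs each neuron to come back from the treatment. In CA1 slices from mice aged six to eight weeks, at about 32°C, hands-on experience is that some never do. They depolarize and stay there. Throw those away, and your average may represent only the resistant cells. That knowledge comes from mice, so in your rats you check before relying on washout.

Work in current clamp, with one cell per slice. Interleave about ten cells given NMDA and plain washout with about ten given a sham solution switch, and do this for each diet. After 20 minutes of washing, count the cells that are lost or still more than 10 mV above baseline.

If both groups fail often, improve your slices or your recording technique and repeat. If both recover, keep plain washout and keep counting, because a pilot this small misses rare failures. If failures are more frequent after NMDA, you have found the problem, although you have learned nothing about its mechanism.

In that case, change how you end the pulse, for both diets. Immediately after the NMDA, perfuse the receptor antagonist APV at 100 µM for 5 minutes. Have 1.3 mM magnesium chloride and 1 mM sodium ascorbate in your artificial cerebrospinal fluid from start to finish. Give time-matched controls the APV alone, and count losses in every group.

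Won't the antagonist abolish LTD? It does if it is there throughout induction. Given afterward, it leaves the mouse cells with a depression of roughly 30%. Its advantage over simple washing in keeping cells alive has yet to be tested, so recheck both recovery and LTD in your rats. If cells still fail, reduce the concentration or duration of NMDA, confirm that depression remains, and use that pulse for the whole study.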